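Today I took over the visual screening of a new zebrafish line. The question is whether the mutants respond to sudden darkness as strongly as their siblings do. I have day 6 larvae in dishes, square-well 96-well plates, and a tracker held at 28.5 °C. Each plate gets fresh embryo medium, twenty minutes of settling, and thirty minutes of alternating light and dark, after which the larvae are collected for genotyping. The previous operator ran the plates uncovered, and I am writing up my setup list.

Leaving wells uncovered is standard, and its weakness appears over days, when evaporation concentrates salts and each refill suddenly dilutes them. For such recordings I would apply optical adhesive film, which larvae this age tolerate, and reject wells with bubbles. My plates, however, are finished in fifty minutes. Very little water will evaporate, and nothing needs refilling, so film would only cost me wells. I will run them open as before, check movement detection in light and darkness, and compare the responses of mutants and siblings on the same plate.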